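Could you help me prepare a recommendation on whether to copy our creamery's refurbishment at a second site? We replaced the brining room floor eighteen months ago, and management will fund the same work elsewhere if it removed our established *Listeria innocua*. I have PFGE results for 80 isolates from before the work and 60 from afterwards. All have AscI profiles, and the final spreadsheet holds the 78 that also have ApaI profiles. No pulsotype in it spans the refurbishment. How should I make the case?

Sixty-two isolates have good AscI profiles but are absent from your spreadsheet. In *L. innocua*, ApaI failure can run through an entire clone, including a dominant resident. A strain that survived the refurbishment could be missing from both periods, making the work look successful. Rebuild the comparison before recommending anything.

1. Restore all 140 isolates. Cluster their AscI profiles with Dice similarity, UPGMA and 1.5% position tolerance, and group indistinguishable patterns. Look straight away for groups spanning the building work, since these could reverse your conclusion.

2. Give each ApaI failure one more attempt from a fresh plug, with a control strain that ApaI cuts. Your XbaI size standard cannot show that ApaI is active. A failed control means the run needs fixing, while failure with both enzymes points to the plug.

3. When the control works and the plug digests with AscI, score a second failure as "ApaI non-typeable" and stop. Combine that status with the AscI pattern to name the pulsotype. Keep "not tested" distinct, confirm that the software retains bandless entries, and flag typeable isolates with the same AscI pattern as possible relatives.

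4. Sequence representatives from before and after the work, because shared failure does not establish identity. Matching multilocus sequence types offer support but may discriminate less than AscI. Genome sequencing gives the finer resolution this decision deserves.

5. Fix a persistence threshold beforehand, such as recurrence within the creamery over at least six months, and label calls based on one enzyme.

6. Tabulate failures by run and AscI type. Those tracking a run suggest a technical fault, and those tracking a type across runs suggest a strain property. Account for every type that is persistent by AscI alone but absent from your final list.

If an established strain spans the refurbishment, you cannot claim it is gone. It may have survived or been reintroduced, so investigate incoming materials before judging the floor.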